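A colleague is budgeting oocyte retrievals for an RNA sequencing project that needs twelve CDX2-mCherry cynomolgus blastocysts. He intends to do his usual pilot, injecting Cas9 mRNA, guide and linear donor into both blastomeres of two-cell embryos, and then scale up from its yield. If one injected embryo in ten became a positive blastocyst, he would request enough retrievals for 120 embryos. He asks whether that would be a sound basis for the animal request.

The arithmetic is right, but the pilot would build an avoidably poor yield into the request. Two-cell injection is the better choice in mice. For this cynomolgus reporter, it produces a much smaller positive share than zygote injection, and four-cell injection is worse still. He would be asking animals to undergo extra retrievals to pay for his timing.

His mix also lacks CasRx knockdown of POLQ, which lifts the cynomolgus positive rate by about 25 percentage points. Because the number of embryos required varies inversely with yield, these two changes matter far more than a more precise estimate from the present protocol.

He should add 100 ng/µl CasRx mRNA and four POLQ guides at 50 ng/µl apiece, check for two pronuclei six hours after sperm injection, and inject 1–3 pl at that point. Yield should be counted as positive blastocysts divided by all injected embryos, so that arrested embryos are included. He should run the pilot this way and base the request on twelve divided by that yield.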